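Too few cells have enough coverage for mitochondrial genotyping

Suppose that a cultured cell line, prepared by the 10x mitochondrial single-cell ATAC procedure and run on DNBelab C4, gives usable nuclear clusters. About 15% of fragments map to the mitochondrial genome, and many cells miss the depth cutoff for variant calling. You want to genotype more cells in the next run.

Suspect the formaldehyde step first. On C4 it can hold cell lines to roughly 10–20% mitochondrial fragments, and deeper sequencing won't improve that proportion. Methanol can lift it to roughly 60–70% while also strengthening transcription start site enrichment.

Start again with fresh cells, replacing formaldehyde with 1 mL of precooled absolute methanol for 10 minutes on ice. Centrifuge for 5 minutes at 300 × g and 4°C, wash once with 1 mL of cold PBS, and continue to permeabilization. Judge the new library by its unique mitochondrial fragments per cell.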